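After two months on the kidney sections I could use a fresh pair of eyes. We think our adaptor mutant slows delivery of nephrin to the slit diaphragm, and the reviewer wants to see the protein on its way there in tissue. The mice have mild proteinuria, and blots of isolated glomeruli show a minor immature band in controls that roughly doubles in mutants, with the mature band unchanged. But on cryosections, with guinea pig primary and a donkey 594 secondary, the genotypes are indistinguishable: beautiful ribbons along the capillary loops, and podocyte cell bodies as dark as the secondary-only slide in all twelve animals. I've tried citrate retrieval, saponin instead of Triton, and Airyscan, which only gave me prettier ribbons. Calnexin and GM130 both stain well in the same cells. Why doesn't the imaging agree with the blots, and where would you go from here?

My best bet is that both results are right, and the immature pool is below your detection limit. A blot concentrates it into one band, whereas in tissue it is spread throughout the ER, so even double could look black with a conjugated secondary. Slowed transport can still deliver enough nephrin for bright ribbons. Good calnexin and GM130 staining argues against poor access, and Airyscan won't rescue so little signal.

First, expose for the cell bodies and let the ribbons saturate, with matched secondary-only settings. If they stay dark, try biotinylated anti-guinea pig, avidin-biotin-peroxidase complex, then fluorescent tyramide. Quench peroxidase and block kidney's abundant biotin, or avoid biotin with an HRP secondary. On controls, titrate the primary from your usual dilution to tenfold weaker, and develop for five to twenty minutes, stopping before the signal plateaus. Include no-primary, nonimmune guinea pig and ideally nephrin-deficient controls, then develop both genotypes identically. Measure blind within calnexin or GM130 masks, away from the loops, and compare per animal. Tyramide is nonlinear, so avoid quoting fold changes, and keep the 594 stain for the ribbons.

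If the blots used a different antibody, try that too, as yours may recognise immature nephrin poorly. If ribbon glare is the obstacle, proximity ligation between nephrin and calnexin should favour the ER pool, provided both epitopes face the same side of the membrane.

Meanwhile, digest your lysates with Endo H and PNGase F. Endo H sensitivity would place the immature band before medial Golgi processing, giving the reviewer a location even if imaging fails. Accumulation alone doesn't prove slower delivery, so that claim would need a pulse-chase in isolated glomeruli or softer wording.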